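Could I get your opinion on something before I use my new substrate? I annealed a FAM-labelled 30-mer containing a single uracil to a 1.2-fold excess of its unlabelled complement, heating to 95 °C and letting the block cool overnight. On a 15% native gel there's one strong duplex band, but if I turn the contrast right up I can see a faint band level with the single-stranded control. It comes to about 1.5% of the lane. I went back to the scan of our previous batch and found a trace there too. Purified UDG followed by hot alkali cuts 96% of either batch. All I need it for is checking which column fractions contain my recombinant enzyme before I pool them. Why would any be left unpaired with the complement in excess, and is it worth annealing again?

Your substrate is fine, and I wouldn't anneal it again. It is about 98.5% duplex, looks like your previous batch and is 96% cleavable, which is more than enough for finding your enzyme in column fractions.

An excess of complement only takes up strands that can pair properly. Synthetic oligos contain a few truncated, damaged or incompletely deprotected molecules even after purification, and some will carry FAM but form a less stable duplex. A little duplex can also come apart during loading or electrophoresis, particularly in low salt or a warm gel. Either could give a trace that shows up at high contrast, and another annealing would fix neither. If your enzyme is a UNG-type glycosylase, it will remove uracil from single-stranded DNA anyway, and if it needs a duplex, losing 1.5% of the substrate won't change which fractions you pick.

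Go ahead with the screen, including a no-enzyme control taken through the hot alkali and a purified UDG control. About 1 pmol of substrate in 10 to 20 µl with 1 µl of diluted fraction for 10 minutes at 37 °C is a reasonable start. Recombinant UDG can be so active that even the tails of a peak cut everything, so if several fractions go to completion, repeat those at 1:100 and 1:1,000, or further if needed, in buffer containing 0.1 mg/ml BSA. Then choose the pool using both activity and purity on an SDS gel.

Keep the remaining substrate in small aliquots at −20 °C, protected from light.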